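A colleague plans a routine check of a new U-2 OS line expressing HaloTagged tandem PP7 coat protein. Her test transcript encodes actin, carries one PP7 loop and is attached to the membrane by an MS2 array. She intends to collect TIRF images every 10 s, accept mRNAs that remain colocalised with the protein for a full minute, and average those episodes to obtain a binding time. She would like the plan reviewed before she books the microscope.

Replace the 10 s schedule with fast imaging of individual visits. On one loop in this system, the protein's stays are roughly exponential and average about 3.6 s, its nanomolar affinity notwithstanding. She would miss most of them, and the one-minute requirement could lead her to discard a working line. Even a run of positive frames might represent different molecules.

Her dwell movies should use about 1 nM JFX-646 Halo ligand and 100 ms exposures. A pilot should show typical visits lasting several frames; otherwise she should shorten the interval. She should then assign on and off states and analyse the on-times. The gaps vary with protein concentration and cannot by themselves supply an affinity. Nor do they prove the loop is empty, since unlabelled protein could be bound.

Three checks come before she describes a disappearance as dissociation. The RNA must remain visible, laser power should be varied over about an eightfold range, and a loop with roughly tenfold weaker affinity should be tested. If visits get shorter under brighter light, she should lower the power and give a lower bound. If they are unchanged by power and shorter on the weak loop, she has an approximate residence time, though tracking dropouts may clip some events.

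Whether the line recruits is a separate measurement. For this she should label with 100 nM ligand and record for 5 min, taking a 500 ms protein exposure and a 300 ms RNA exposure every 2 s. A transcript passes if it shows at least one colocalisation of 8 s or more. A control without the loop should score close to zero. She can expect about half of her one-loop mRNAs to pass, which is no measure of time occupied.

The 8 s threshold belongs only to recruitment, because it would remove about 89% of visits from a dwell analysis. She should book both acquisitions and drop the one-minute criterion.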